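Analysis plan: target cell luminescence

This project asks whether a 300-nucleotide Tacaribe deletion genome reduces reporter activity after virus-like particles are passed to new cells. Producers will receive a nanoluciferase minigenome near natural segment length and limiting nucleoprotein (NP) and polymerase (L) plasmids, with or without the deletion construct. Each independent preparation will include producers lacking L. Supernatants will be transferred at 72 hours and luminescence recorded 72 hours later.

Use untransfected targets for the primary endpoint, defined as luminescence with the deletion genome divided by luminescence without it. Extra NP and L raise counts but can largely conceal inhibition despite reduced minigenome packaging, probably by easing competition. Accept a preparation only if its untransfected control clearly exceeds the no-L background and declines with supernatant dilution. Because evidence for concealment is limited, calculate the same ratio in helper-transfected targets given the same supernatants. A ratio near one there will not overturn a reduction in the primary endpoint.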